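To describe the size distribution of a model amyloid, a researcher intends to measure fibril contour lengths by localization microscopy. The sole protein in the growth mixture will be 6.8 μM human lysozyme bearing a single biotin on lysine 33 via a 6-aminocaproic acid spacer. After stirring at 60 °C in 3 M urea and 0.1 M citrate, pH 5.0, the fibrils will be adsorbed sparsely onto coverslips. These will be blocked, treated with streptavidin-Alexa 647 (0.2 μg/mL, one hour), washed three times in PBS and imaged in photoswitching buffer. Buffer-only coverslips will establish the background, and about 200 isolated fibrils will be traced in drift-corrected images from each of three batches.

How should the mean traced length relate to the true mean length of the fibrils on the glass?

Tracing recovers the full length if labels decorate each fibril densely from end to end. Every subunit carries biotin, so there are roughly two per nanometre of protofilament. Could fibril packing bury too many? The spacer favours access, and occupancy of just 5% would still give a label roughly every 10 nm, finer than the typical 20–30 nm resolution. An hour with about 4 nM streptavidin should achieve that. Sparse adsorption limits overlaps, while label size and localization error shift each end by only around 10–20 nm, which is minor for fibrils hundreds of nanometres long or more. The mean traced length should therefore closely match the true mean on the glass.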